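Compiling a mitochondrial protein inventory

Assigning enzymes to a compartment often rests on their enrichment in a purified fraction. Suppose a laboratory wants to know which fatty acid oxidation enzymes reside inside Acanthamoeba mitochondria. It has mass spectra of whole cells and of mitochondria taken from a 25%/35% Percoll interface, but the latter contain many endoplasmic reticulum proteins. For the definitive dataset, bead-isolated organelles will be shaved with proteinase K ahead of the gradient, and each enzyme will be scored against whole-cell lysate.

The scores will mean little unless the fraction analysed contains the mitochondria, and shaving can move them down to the 35%/50% interface. Sampling the old position could make true residents look depleted and contaminants look enriched. Although digestion removes little mass, it probably releases buoyant fragments of other organelles that held the mitochondria up. Any loss of beads should not be expected to raise the band.

Establish the fraction before committing instrument time. Prepare 50% Percoll in 0.28 M sucrose from equal parts of stock and double-strength buffer, and dilute it with isotonic buffer for the upper steps. Pour two gradients containing, from the bottom, 2 mL of 50%, 2 mL of 35% and 4 mL of 25%.

Rinse the organelles free of inhibitors and keep some unshaved. Treat the remainder at room temperature for 10 minutes, having chosen a dose that removes surface proteins but preserves an intermembrane-space marker. Stop on ice with 0.5 mM PMSF and two volumes of cold buffer plus inhibitors. Sediment the organelles (12,000 g, 6 minutes), resuspend them gently, and run both samples in a swinging-bucket rotor (about 42,000 g, 60 minutes, 4 °C).

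Pierce each tube from the side and take about 2 mL from each interface, keeping all four fractions apart. Dilute each with 12 mL of isotonic buffer and recover it by centrifugation (15,000 g, 10 minutes). Compare mitochondrial and reticulum markers, confirm in electron micrographs that both membranes survive, and estimate purity as mitochondrial area divided by the area of all cellular material. These checks matter because the shift is known from a single strain and its mechanism remains unproven.

Submit the shaved fraction that holds the intact mitochondria, most likely the lower one. Only then divide each enzyme's normalised abundance by its abundance in lysate, remembering that shaving also removes genuine outer-surface proteins.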